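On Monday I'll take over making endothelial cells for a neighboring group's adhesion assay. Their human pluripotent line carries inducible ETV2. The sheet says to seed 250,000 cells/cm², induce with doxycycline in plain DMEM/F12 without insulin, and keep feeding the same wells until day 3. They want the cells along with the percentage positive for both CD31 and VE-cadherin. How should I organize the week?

I'll follow the sheet as written, seeding once and staining on day 3. Culture conditions do hide endothelial conversion in some setups, such as ETV2 in LaSR basal or SOX17 in undisturbed H9 cultures in that medium. That's why I'd test medium and replating before ranking or discarding factors.

Here, though, ETV2 is already going into insulin-free DMEM/F12 at high density, where it converts efficiently without being moved. Extra arms would only use up cells. I'll book the cytometer for day 3 and hand over the harvest with its double-positive percentage.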